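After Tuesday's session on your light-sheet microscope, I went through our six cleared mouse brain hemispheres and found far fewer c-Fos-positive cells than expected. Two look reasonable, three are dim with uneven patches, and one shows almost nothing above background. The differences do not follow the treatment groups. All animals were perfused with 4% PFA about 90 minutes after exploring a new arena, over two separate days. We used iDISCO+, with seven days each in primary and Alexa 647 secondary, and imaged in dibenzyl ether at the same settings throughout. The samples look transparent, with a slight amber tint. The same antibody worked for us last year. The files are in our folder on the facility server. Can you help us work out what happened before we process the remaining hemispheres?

My best bet, before seeing the files, is variable perfusion or post-fixation, since brains stained together differ regardless of treatment. First, sort the six by perfusion day and order, then compare raw planes at matching depths.

1. Fixation is implicated if quality follows the day, or poor samples show blood-filled vessels. Check post-fixation times too, since overnight at 4°C is usual and much longer can mask c-Fos.
2. Poor antibody penetration gives a bright rim and dim core. Delipidate thoroughly and extend both incubations to 10 to 14 days, rocking at 37°C.
3. A deteriorated antibody or new lot gives weak staining even at the surface. This could lower all your counts, but explains the variation less well. Titrate a fresh aliquot.
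4. Incomplete clearing blurs the autofluorescence as well. Return one patchy sample through fresh dry methanol, dichloromethane and dibenzyl ether, then reimage. Slight amber is normal.

Before committing the rest, cut a few sections from the counterparts of your best and worst hemispheres, if available, and stain with old and fresh antibody, with and without methanol pretreatment. If both brains stain well, pilot one hemisphere with longer incubations. If only the poor brain fails, suspect fixation and fall back on sections with citrate antigen retrieval for the whole cohort.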